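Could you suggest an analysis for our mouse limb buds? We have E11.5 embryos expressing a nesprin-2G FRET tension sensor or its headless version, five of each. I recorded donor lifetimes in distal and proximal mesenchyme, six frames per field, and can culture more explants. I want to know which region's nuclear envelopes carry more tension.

Compare the full-length sensor with itself between regions, and hold off subtracting the headless value. Truncated controls usually show more FRET, hence shorter lifetimes, but nuclear envelope controls in this tissue can read longer, making tension appear negative. The evidence is narrow and the cause unknown, so check yours.

First fit each whole field to A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the instrument response, by Poisson maximum likelihood. Pool each envelope's six frames and refit with τauto and the response fixed, trimming late background by one automatic goodness-of-fit rule. Keep τsignal alone, because the fast term is probably autofluorescence.

Then test the references:

1. Add a donor-only construct, which should read longest. It marks zero FRET and leaves zero force unknown.
2. Confirm that the headless protein sits at the envelope and reads alike distally and proximally.
3. Compare its mean with the sensor's.
4. Check that Rho-kinase inhibition shortens the sensor's lifetime against vehicle, and whether stretch changes its mean or variance.

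If the sensor responds, longer lifetime indicates greater tension even with a reversed control. Test the regional difference using embryos as replicates.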